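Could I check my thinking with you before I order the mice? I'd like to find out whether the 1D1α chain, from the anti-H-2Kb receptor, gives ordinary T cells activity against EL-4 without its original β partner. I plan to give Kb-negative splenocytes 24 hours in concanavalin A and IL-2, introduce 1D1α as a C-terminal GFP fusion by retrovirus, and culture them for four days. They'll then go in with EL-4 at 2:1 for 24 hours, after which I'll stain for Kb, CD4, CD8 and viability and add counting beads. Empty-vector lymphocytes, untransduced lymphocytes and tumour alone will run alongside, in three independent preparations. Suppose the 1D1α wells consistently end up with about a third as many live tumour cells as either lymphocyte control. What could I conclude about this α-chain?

Your T cells will keep their own receptors, so 1D1α has to reach the surface by pairing with whichever β-chain each cell already makes. Kb-negative splenocytes will include some alloreactive cells, and concanavalin A with IL-2 can produce background killing, but both lymphocyte controls share that. The empty vector covers the transduction, and the beads tell you that tumour cells are really fewer, rather than just outnumbered by expanding lymphocytes.

I do wonder about the GFP, since you'd be testing a fusion. Could it upset folding, pairing or signalling? It might, but it sits on the cytoplasmic tail, across the membrane from the domains that recognise antigen, and any such damage would be expected to weaken the response. That would make a negative result hard to read. To explain a positive one, the tag would have to create activity that the chain itself lacks, and there's no good reason to expect that. If anything, you'd slightly underestimate the untagged chain, so I'd order the mice.

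With that result in three independent preparations, you could conclude that introducing 1D1α is enough to give ordinary T cells activity against EL-4 in culture, leaving about two-thirds fewer live tumour cells at 2:1 over 24 hours. It doesn't need its original β partner to do this, and most likely works by pairing with endogenous β-chains.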